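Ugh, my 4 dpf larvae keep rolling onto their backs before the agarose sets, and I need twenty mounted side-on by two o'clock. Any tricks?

Use less agarose and mount only three or four at a time. Put each larva in its own small drop of 1 to 1.5% low-melting agarose, then draw off the excess until it barely covers the fish. The shallow layer helps hold it on its side and sets faster.

At 4 dpf the inflating swim bladder makes them roll, so expect to hold them briefly. Lay each against the glass with a hair loop or gel-loading tip, and keep nudging until the agarose thickens, then stop so you don't tear it. When one eye sits directly over the other, you're side-on. Add more agarose once the drop has set.

If they twitch, give them another couple of minutes in 0.016% tricaine and put the same concentration in the agarose. If setting takes ages, keep your agarose at about 37°C, carry over as little E3 as possible, and rest the dish on a cool metal block, though not on ice.

Still rolling? Cut narrow grooves in a set 2% agarose pad, lay the larvae against the walls and seal with a thin layer. That works best on an upright microscope, as an inverted one needs them against the coverslip.

Five rounds of four should take roughly half an hour. Cover finished ones with E3 and tricaine so they don't dry, and mount a few spares.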